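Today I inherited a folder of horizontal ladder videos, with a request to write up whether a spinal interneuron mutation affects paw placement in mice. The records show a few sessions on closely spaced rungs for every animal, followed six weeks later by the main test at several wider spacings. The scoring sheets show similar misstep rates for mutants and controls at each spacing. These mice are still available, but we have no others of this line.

These animals already knew the ladder when the main test began. Missteps reflect both coordination and acquired skill, so the early sessions could have let mutants close a real gap at every spacing. Controls had those sessions too, but may have had less to gain.

Naive mice would be my first choice. Without them, I need a hard task that these animals have never met. I will list each mouse's previous tests, ages and trial counts, then use a narrow tapered beam if it is new to all of them. I will rerun the ladder that week, because a deficit on both could just reflect ageing. Before averaging, I will separate trials and sexes.

Poor beam performance with normal ladder scores would suggest compensation, although the beam might simply be more demanding. Normal scores on both would support preserved coordination. I am extrapolating from limited rotarod evidence, so I cannot claim that anything is hidden yet.

My draft will read: "Misstep rates did not differ detectably in ladder-experienced mice; earlier practice may have concealed a deficit."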